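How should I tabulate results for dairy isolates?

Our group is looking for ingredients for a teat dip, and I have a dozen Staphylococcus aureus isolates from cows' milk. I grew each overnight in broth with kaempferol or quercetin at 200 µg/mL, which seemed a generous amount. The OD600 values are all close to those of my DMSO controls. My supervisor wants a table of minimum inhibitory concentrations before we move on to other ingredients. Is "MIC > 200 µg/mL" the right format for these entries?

Best answer: With certain flavonols, S. aureus can grow at a high dose even though a lower dose stops it. Going just two to four times above the MIC can be enough to lose overnight inhibition, and both your compounds can weaken as the dose rises. Your generous amount could have overshot, or it could have been too little.

Today's table should say "no inhibition at 200 µg/mL after [your incubation time]; MIC not determined." Save the greater-than sign for an isolate that grows throughout a dilution series.

To get real entries, run each compound against each isolate at doubling concentrations from 8 through 512 µg/mL, and look at every well. That change matters most. Tenfold steps could jump over the only effective dose. Don't borrow kaempferol's range for quercetin or trim off the top, either, because some flavonols need high concentrations and some kill there with no rebound.

Match the DMSO throughout, and include plain medium plus bacteria-free blanks for every compound concentration. Then work out each well separately:

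% inhibition = 100 × [1 − (test − compound blank)/(DMSO control − medium blank)]

Follow up anything that reaches around 50%, however poor its neighbors look. Don't average the row or make your software fit an S-shaped curve.

For those hits, run 2–512 µg/mL, adding lower dilutions if 2 still inhibits. Give your table two columns, one for the lowest concentration that repeatedly prevents growth and one for higher concentrations that permit it. Whenever the second column has an entry, repeat the series and log OD600 every hour for 24 hours. That exposes pipetting slips and cultures that were merely held back.

You may still find nothing. The evidence for these windows is slim, labs get quite different answers with the same compound, and some isolates give no MIC at all. Check yours individually.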